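Picture a dark spot on a blot, left by Pichia yeast that were never given their inducer, methanol. A strong secretor can stain as heavily without it as with it. Probably the promoter runs a little, protein collects for hours, and the amplified stain saturates.

Now picture a brain in which only selected neurons should make the receptor for a tracer. Nearby cells light up too, and pass for connected partners, apparently because a little stray receptor suffices for entry. In each case a gene is nearly off, and what follows it responds strongly to very little.

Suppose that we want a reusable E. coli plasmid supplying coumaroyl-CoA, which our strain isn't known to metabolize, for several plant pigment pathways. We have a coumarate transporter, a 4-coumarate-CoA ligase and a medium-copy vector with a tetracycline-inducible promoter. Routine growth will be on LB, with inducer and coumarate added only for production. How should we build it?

Notice that we're relying on these genes to sit idle until called. Expect instead a little transporter, like that stray receptor, admitting whatever suitable acids the yeast extract holds. Expect a little ligase, whose product could collect like protein on the blot. And each molecule collected would withhold one CoA from a small pool. We might lose precisely the cells with the right plasmid.

With benzoate, such a pair can be unclonable, probably for this reason. With coumarate, I can only tell you to suspect it.

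But benzoate also gives us a remedy that the analogies couldn't: include an enzyme that consumes the thioester. Even a sluggish one may do, so the longer construct can be the easier one. Here I'd try chalcone synthase, which releases CoA and uses the host's malonyl-CoA. Put it in the vector first. Then assemble the transporter and ligase into that vector and the plain one, side by side. If the suspicion holds, the synthase version should yield correct clones more readily. Keep those that demonstrably retain both uptake and activation.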